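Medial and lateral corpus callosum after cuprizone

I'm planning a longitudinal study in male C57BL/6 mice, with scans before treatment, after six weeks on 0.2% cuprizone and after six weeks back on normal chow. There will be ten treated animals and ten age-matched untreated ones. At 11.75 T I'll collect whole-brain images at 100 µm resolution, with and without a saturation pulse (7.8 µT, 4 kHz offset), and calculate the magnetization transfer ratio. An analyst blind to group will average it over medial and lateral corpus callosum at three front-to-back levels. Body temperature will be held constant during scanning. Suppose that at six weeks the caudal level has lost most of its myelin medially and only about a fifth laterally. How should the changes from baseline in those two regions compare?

The comparison depends on whether anything besides myelin could shift MTR enough to erase such a large regional contrast. MTR reflects exchange between water and macromolecules, and myelin is a major contributor in the corpus callosum. At six weeks, cuprizone also brings gliosis, axonal injury and altered water content. Extra water lowers MTR, while infiltrating cells and debris preserve some of it. These changes, along with T1 and direct saturation, spoil strict proportionality. To reverse the ranking, however, they would have to offset a roughly three- to fourfold difference in myelin loss. That is unlikely, especially as cellular tissue transfers magnetization less effectively than the compact myelin it replaces.

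Partial volume is the other thing to weigh. The mouse callosum is only a few voxels thick at 100 µm, so edge voxels include grey matter or ventricle, and the ventricles can enlarge during treatment. Grey matter would mostly dilute the change, while cerebrospinal fluid could exaggerate it. Either would have to contaminate much of a region to hide this contrast, which you can avoid by sampling the core of the tract and checking the outlines at each session. Stable regional differences in saturation power are largely handled by each animal's baseline, and your untreated mice account for maturation.

You should see a clearly larger fall from baseline in the caudal medial callosum, with a small fall laterally that may be hard to distinguish from the controls. As a rough estimate, the medial drop will be a few times the lateral one, bringing medial MTR towards grey matter values. It will stay well above zero because the remaining tissue still transfers magnetization, so the percentage fall in MTR will be much smaller than the percentage of myelin lost. Your design suits this comparison as it stands.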